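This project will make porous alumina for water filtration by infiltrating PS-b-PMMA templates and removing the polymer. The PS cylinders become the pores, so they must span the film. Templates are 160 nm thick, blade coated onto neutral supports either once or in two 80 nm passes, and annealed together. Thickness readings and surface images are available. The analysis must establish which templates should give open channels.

Analyze one-pass and two-pass templates as separate groups. Pooling by thickness assumes that heating erases coating history, whereas each coat apparently orders before the two merge, and its orientation can persist.

We will first determine orientation in an annealed 80 nm coat, then predict whether two such layers would connect into channels. That prediction is provisional, since stacking can turn PS cylinders horizontal. We will test it by scoring orientation and pore continuity in cross-sections from both groups. A seamless section alone will not justify combining the groups.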